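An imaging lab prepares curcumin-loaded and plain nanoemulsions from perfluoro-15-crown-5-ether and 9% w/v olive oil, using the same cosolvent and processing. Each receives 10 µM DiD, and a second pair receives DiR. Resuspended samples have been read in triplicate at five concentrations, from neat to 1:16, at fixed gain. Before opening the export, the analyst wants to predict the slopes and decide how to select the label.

Let x be the fraction of stock in a well, c the stock's nominal dye concentration and B the blank. In the linear range, F = B + gqcx, where g is instrument response and q is effective brightness per unit of dye added.

Water changes the number of droplets per well but largely preserves their interiors. Thus q can stay constant across dilutions, and even a dimmed emulsion can give a straight line.

Within a pair, g, c and x cancel, leaving R = (F_loaded − B)/(F_plain − B) = q_loaded/q_plain. This is also the ratio of slopes.

Predicting equal slopes from distant spectra assumes that only absorption or resonance energy transfer can alter q. However, q also depends on the dye's crowded surroundings. Curcumin reduces it for DiD and hardly changes it for the homologue DiR. The analyst should predict a shallower loaded DiD line and overlapping DiR lines.

With sparse evidence and no established mechanism, R must be measured at each dilution. Select DiR if independent batches put R at 1 within their spread, and otherwise use separate calibrations.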